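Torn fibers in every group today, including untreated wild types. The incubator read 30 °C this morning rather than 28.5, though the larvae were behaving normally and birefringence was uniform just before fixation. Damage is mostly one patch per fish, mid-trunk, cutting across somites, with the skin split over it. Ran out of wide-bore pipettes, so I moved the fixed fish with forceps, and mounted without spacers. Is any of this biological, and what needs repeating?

This is almost certainly handling damage. Birefringence was uniform before fixation, wild types are affected too, and a single patch crossing somites under split skin fits a forceps grip. Mounting without spacers probably made it worse. Biological tears usually follow individual fibers within a somite, under intact skin. The 30 °C reading wouldn't explain this, though I should reset the incubator and check staging, since warmth speeds development.

Only the fixed-tissue scoring needs repeating, and today's birefringence results still stand.

1. I'll use spare fixed larvae if any escaped the forceps, and otherwise repeat the experiment with all groups together.
2. For transfers, I'll cut the end off a P1000 tip and rinse it in PBS with 0.1% Tween so larvae don't stick. Changing solutions in the same tube avoids most transfers anyway.
3. I'll support the coverslip with one or two layers of electrical tape or dabs of vacuum grease, and orient fish with a hair loop.
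4. Before mounting everything, I'll check five wild types handled this way. If they still tear, I'll inspect a few after fixation, staining and mounting to find the step responsible.

Undamaged somites on today's slides can give me a preliminary look, but I won't report tear counts from them, because fragile mutants might also suffer more from rough handling.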